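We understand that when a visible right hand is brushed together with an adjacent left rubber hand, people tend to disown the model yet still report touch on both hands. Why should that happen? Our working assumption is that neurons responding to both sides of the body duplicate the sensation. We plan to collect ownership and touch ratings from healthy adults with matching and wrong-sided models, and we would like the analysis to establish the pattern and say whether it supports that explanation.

We expect the wrong-sided model to lower ownership while dual-touch ratings stay high. The drop extends to ratings of owning the rubber hand, so it goes beyond the wording "two right hands." The reason touch stays high is unsettled. Neurons with bilateral receptive fields might duplicate the sensation, or people might agree simply because they see two hands being brushed. Both accounts predict the same ratings, so this design cannot choose between them. The following procedure applies under either.

1. Ownership and dual touch will be scored separately, with ownership as the primary outcome. Averaging them would dilute the laterality effect and could conceal it. The ownership score will include a side-neutral item, and both outcomes will use the same response scale.

2. Both models will lie directly beside the brushed hand, in counterbalanced order. A left model placed farther off, at the felt position of the hidden left hand, can itself feel owned.

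3. We will recruit at least 25 participants, giving about 80% power for the ownership comparison at a rough planning value of dz = 0.6. The tests in steps 5 and 6 will be powered separately, and we will use the largest sample required.

4. For each participant, we will calculate O as matching minus wrong-sided ownership, and T as the same difference for touch. The primary analysis will test O against zero.

5. We will test O minus T against zero to assess dissociation. A significant O alongside a nonsignificant T is insufficient.

6. We will describe touch as unchanged only if T passes an equivalence test with bounds fixed in advance.

High touch ratings with the left model will not count as ownership or as failure of the control. If O is reliably positive, we will conclude that side affects ownership. If O minus T is also reliably positive, we will report a dissociation without attributing it to a neural mechanism.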